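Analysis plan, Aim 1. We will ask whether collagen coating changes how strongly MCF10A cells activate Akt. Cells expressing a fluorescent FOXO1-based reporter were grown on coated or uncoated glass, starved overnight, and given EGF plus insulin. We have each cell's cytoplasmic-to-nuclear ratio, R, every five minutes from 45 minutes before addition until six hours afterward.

Each cell's score will be its median R over 90-360 minutes minus its prestimulation median. We will not score the initial peak, because this reporter becomes Akt-specific only after about an hour. Baseline subtraction cannot remove early export that the stimulus triggers independently of Akt.

To validate the window on both surfaces, we will stimulate cells pretreated separately with vehicle, MK2206 or ipatasertib. Inhibited cells should rise briefly and then remain low, while vehicle cells stay elevated. Scoring will start later if either drug's transient persists at 90 minutes.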